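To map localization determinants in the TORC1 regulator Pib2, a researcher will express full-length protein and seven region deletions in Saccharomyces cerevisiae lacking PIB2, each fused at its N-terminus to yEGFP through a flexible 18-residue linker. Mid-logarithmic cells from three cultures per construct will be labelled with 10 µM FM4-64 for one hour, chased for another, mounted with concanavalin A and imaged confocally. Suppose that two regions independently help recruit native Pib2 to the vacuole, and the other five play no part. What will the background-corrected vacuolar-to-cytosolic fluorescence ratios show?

Your ratios will reflect native recruitment provided the fusion keeps its targeting surfaces available. GFP tagging works best when the tagged end carries no essential signal, and N-terminal fusions fail particularly with signal peptides, mitochondrial presequences or N-terminal lipidation. Pib2 is a peripheral membrane protein with a long, largely disordered N-terminal portion, while its lipid-binding FYVE domain and TORC1-activating tail lie far towards the other end. An N-terminal tag on an 18-residue flexible linker is therefore a sensible arrangement. To change the map, it would have to mask a recruitment region or supply targeting of its own, and neither is likely. A modest change in TORC1 activation would not necessarily alter localization, and rapamycin recovery by the full-length fusion would readily check its function.

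The imaging methods also suit the material. FM4-64 pulse-chase labelling was established in budding yeast and relies on endocytic delivery to the vacuole, which these growing cells should retain. Concanavalin A holds them by their wall mannans. The remaining concern is that Pib2 also occupies perivacuolar puncta, which could inflate a rim measurement. These should affect the size of the differences more than their direction if you measure along the FM4-64 outline and score puncta separately.

You should see clear vacuolar enrichment for full-length Pib2, with a ratio above one, and similar ratios for the five uninvolved deletions. Each of the two recruitment deletions should give a lower ratio, with a dimmer rim and more cytosolic signal. Because the other region still works independently, each should retain some enrichment, and the two reductions need not be equal. A double deletion should bring the ratio closer to that of free GFP, but it is not among your present constructs.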